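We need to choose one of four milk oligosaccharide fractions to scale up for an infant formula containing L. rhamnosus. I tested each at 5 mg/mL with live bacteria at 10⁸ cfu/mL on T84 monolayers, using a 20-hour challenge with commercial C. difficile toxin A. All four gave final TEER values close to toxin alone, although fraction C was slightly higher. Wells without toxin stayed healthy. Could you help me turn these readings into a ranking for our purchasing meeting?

Please postpone the ranking until you have retested with fewer bacteria. At 10⁸ cfu/mL, good and useless fractions can look alike, so C's lead may be noise. Synergy can peak around 10⁵ and be lost above 10⁷, perhaps partly because large inocula grow dense without help from oligosaccharides. Healthy toxin-free wells cannot reveal this problem.

1. Set your toxin batch to leave roughly 20% of starting TEER. Check that each fraction alone gives less than 10% protection, lowering their common concentration if necessary.

2. Wash the bacteria free of MRS, which protects on its own. Keep 20% MRS plus toxin as a separate reference.

3. Prepare 10³, 10⁴, 10⁵, 10⁶, 10⁷ and 10⁸ cfu/mL. Test each alone and with each fraction, directly on the monolayer, two hours ahead of toxin. Include toxin-only and fraction-plus-toxin wells. If inserts are scarce, begin with 10⁴ to 10⁶.

4. Divide final TEER by baseline to get R, then calculate protection as 100 × (R_test − R_toxin)/(R_reference − R_toxin).

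5. From each combination's protection, subtract that of the fraction alone and of bacteria alone at the same inoculum. The largest remainder marks that fraction's working inoculum. Widen the range if it lies at a boundary.

6. Measure final counts, pH and cell viability. Don't penalize a fraction for reaching pH 5 or add buffer, since acidification can accompany protection. Don't rank by growth either, because bacteria can thrive without protecting.

7. Repeat each fraction's best condition independently, adding controls of lactic acid at matching pH, dead bacteria with the fraction, and live bacteria with lactose. Rank on these fresh results, reporting total protection, synergy and their uncertainty, and treat indistinguishable fractions as tied.

The evidence behind 10⁵ is thin, and not every oligosaccharide works, so let your own curves decide. That density is an assay setting and does not tell you the dose for the formula.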